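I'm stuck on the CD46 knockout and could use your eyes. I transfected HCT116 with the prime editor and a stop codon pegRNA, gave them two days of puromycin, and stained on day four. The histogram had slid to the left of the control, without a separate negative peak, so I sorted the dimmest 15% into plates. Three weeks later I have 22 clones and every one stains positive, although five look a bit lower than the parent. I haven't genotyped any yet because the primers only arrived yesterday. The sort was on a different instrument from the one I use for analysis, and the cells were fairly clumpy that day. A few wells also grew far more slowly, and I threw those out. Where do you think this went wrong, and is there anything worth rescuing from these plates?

Most likely you sorted too early, from a pool with few complete knockouts. On day four, edited cells can still carry old CD46, so the dimmest 15% would be largely small, weakly stained or partly edited cells. The shift itself may not reflect editing either. A targeted nickase can lower reporter protein without writing an edit, and might do the same to CD46 until the editor is gone. The five lower clones are worth rescuing, since they may be heterozygous.

Freeze those five and sequence the target in all 22, alongside the parent and any leftover pool. Restain the five with parental and unstained controls. The results should separate the possibilities:

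- Roughly half stop and half wild type, with one dimmer peak, suggests a heterozygote. Retransfect it, as HCT116 is near diploid and you should need only one more allele.
- Wild type nearly everywhere points to poor editing, with the shift perhaps caused by puromycin stress or targeting alone. Test two or three other pegRNAs, add a nicking guide, and confirm that your selection kills untransfected cells. Rank the pegRNAs by sequencing. To check the shift, compare a non-targeting guide with your same guides plus H840A nickase lacking reverse transcriptase, selecting both alike.
- Two staining peaks suggest a mixed well from those clumps. Sort out the negative cells, which could be your quickest route to a knockout.
- A homozygous stop with positive staining is least likely. Check antibody specificity and whether the exon can be skipped, and move the stop to an early shared exon if so.

Next time, wait until day ten to fourteen and sort only a distinct negative population, setting the gate on the sorter itself with stained parental and unstained cells. Use Accutase, buffer with 1 to 2 mM EDTA, a 40 micron strainer, and singlet and viability gates. If negatives are rare, bulk sort them, expand and restain before cloning. Keep the slow wells too. CD46 loss isn't expected to slow growth much, but they may be the true single-cell clones, while faster wells began as clumps.

If no negative population appears after that, Cas9 RNP against an early exon is a dependable fallback, provided you don't need that exact stop.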